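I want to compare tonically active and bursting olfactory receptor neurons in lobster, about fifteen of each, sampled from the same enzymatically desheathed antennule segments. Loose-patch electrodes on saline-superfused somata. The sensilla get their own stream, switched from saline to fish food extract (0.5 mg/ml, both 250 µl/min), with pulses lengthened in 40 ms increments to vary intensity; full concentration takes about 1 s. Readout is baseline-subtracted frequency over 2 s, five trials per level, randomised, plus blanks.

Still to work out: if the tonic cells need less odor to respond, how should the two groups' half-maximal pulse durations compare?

Let's start with what reaches the sensilla. At 250 µl/min we deliver about 4 µl/s, so each 40 ms step adds roughly 0.17 µl, and we have about 25 steps before concentration plateaus. The longest rising pulse also fits within our 2 s window.

Mixing makes dose nonlinear in duration, so could we be measuring the plumbing? Both groups share the delivery system, and longer pulses still give more odor. That can stretch or compress a gap, but it won't reverse the order. To lose the gap, we would need both groups to respond fully within the first step or two, or both to remain far from saturation at 1 s. Our range makes that unlikely, and the curves would show it.

We should also consider that bursting cells respond in a fairly all-or-none way, depending on time since their last burst. Averaged frequency then largely tracks burst probability. Five trials make that coarse, but it still rises with dose, and blanks show the spontaneous contribution.

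So we expect the tonic cells to have shorter half-maximal pulse durations, with their curves shifted left when each cell is normalised to its own maximum. We should report the difference in milliseconds, since a twofold duration difference needn't mean a twofold concentration difference.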